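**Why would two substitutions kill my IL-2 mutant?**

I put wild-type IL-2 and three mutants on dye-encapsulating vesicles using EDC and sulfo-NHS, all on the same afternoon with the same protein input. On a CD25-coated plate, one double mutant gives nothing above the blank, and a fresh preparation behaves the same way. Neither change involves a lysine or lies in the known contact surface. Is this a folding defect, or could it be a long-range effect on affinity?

**Best answer**

It could be neither. Random amine coupling can silence a protein that still binds its receptor, and preserving the lysines is no protection. Other residues probably influence how efficiently the protein couples and whether its binding site ends up hidden. Repeating the reaction repeats that bias, and adding more protein may not fix it. Nobody knows how common this is, and the mechanism is inferred, so check your own material.

Start by comparing vesicle size and zeta potential before and after the reaction, assaying attached protein, and testing capture on polyclonal anti-IL-2. If capture is weak, suspect loading. If it works, the mutant could be either badly oriented or truly impaired.

What settles the question is tethering all four proteins through one defined site:

1. Reclone them with a matching terminal Avi-tag, positioned away from the CD25 contact surface.
2. Set up BirA reactions containing 100 µM protein, 150 µM biotin, 10 mM ATP and 10 mM magnesium acetate. Allow two hours at 30 °C, then remove leftover biotin thoroughly.
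3. Make sure almost all the protein shifts on SDS-PAGE when threefold excess neutravidin is added to a boiled, cooled aliquot.
4. Prepare and purify one stock of neutravidin vesicles, then preincubate aliquots with the individual proteins.
5. Vary the protein concentration, beginning around 1–4 nM for 1 µM total lipid. Overloading can cost signal, so match molar loadings without exceeding the optimum.
6. Include blocked wells without CD25 for every protein.

If binding returns, attachment was the likely culprit. If it stays absent despite good loading, investigate folding and affinity. SPR or BLI with uncoupled IL-2 can also decide the matter, and can give affinity where vesicles give avidity.

If you cannot reclone, try NHS-biotin at two to five equivalents, avoiding heavy labeling. Expect faint signals and verify them with uncoupled protein, because attachment remains random. Meanwhile, say only that the conjugate showed no detectable binding.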